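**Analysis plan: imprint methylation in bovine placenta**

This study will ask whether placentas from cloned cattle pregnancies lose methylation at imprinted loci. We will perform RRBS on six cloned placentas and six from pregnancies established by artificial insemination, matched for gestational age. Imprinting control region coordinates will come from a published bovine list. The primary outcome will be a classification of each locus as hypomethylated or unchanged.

Imprint signal can extend outside catalogued control regions. In RRBS of mouse embryonic stem cells lacking maternal DNMT3L, about half to nearly all hypomethylated CpGs at some loci occupy gaps or flanks, where strict overlap misses them. Whether this applies to bovine placenta and our list is unsettled, so we will presume the boundaries neither sound nor faulty.

We will test single CpGs genome-wide before annotation, initially requiring at least 20 reads in each placenta, a difference of at least 25 percentage points and q ≤ 0.01. For every locus, we will count covered CpGs and plot both groups within, between and alongside the listed intervals. Loci with no coverage will be recorded as unassessable.

Boundaries will stand where covered neighbouring CpGs lack the imprint pattern. An interval that is too narrow will show adjoining hits at about 50% methylation in controls and very low methylation in clones. We will merge or extend intervals to include those hits, tabulate each change, and classify the loci using the resulting coordinates.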